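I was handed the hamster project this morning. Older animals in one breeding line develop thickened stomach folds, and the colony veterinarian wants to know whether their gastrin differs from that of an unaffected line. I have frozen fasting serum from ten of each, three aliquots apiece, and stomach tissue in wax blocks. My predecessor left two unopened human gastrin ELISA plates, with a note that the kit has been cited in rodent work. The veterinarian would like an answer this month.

I could run a plate tomorrow, but what would I say if the lines came out equal? Either their gastrin is similar or the kit cannot see it, and a human standard curve will not tell me which. A published human ELISA can overlook real hypergastrinaemia in mice. That rests on little evidence and may not apply to hamsters, so I need a direct check.

What matters most is hamster serum that ought to read high. I will ask the veterinarian for about four animals given sustained, strong proton pump inhibition, with acid suppression verified, plus four matched untreated ones. They must be fasted like the study animals, with blood iced immediately, separated cold and stored at −80 °C. I must also confirm that the two lines match in age, since differences can emerge late.

The first plate will carry these controls in duplicate, with standards, blanks, spikes and serial dilutions. I will take a high serum down to normal concentrations to see whether twofold steps remain visible. Spikes and dilutions alone would not satisfy me, because recovering human peptide says nothing about recognising hamster peptide, and an unrelated cross-reactant could dilute perfectly well.

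My deciding number is exp(mean ln treated − mean ln untreated), with a Welch interval computed on the logs. I will write down the rough rise I expect beforehand. Clear separation near that size means the study sera go on the second plate and get the same analysis. Little or no separation means I abandon the kit and send unthawed aliquots for a rodent-validated radioimmunoassay, which must also separate my hamster controls.

Meanwhile I will have the blocks cut and count parietal cells per gland at matched sites. Depleted cells with apparently normal gastrin would send me to a second assay anyway.

If I cannot get positive controls, I will report a flat result as inconclusive and will not use its interval to rule anything out.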